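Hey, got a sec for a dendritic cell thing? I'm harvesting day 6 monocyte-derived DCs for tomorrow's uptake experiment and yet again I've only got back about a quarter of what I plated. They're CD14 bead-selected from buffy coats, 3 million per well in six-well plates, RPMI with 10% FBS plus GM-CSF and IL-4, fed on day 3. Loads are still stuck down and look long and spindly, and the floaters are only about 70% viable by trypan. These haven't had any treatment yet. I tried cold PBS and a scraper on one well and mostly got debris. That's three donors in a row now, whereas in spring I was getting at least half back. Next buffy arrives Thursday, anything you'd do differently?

I'd replace the IL-4 before Thursday. Stuck, spindly cells suggest they're becoming macrophages, as they do on GM-CSF without enough IL-4, and three donors running points to a reagent. Weak GM-CSF could explain the deaths, so reconstitute both fresh, with carrier protein, and freeze single-use aliquots. Use about 50 ng/mL IL-4 and 50 to 100 ng/mL GM-CSF in 3 mL per well, replenishing for the full volume on days 2 and 4 without discarding floaters.

My next suspect is the FBS, especially if the lot has changed since spring, followed by tired monocytes. Process the buffy on arrival and look for over 90% viability and CD14 purity. Then compare old and new cytokines on that donor, plus a well with new cytokines and different serum. If all do badly, ask whether the buffies' age or transport has changed.

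Today, collect the floaters, give the wells 10 to 15 minutes in cold PBS with 2 mM EDTA, and pipette gently, keeping those cells separate. Stain both fractions: DCs should be CD209 high and CD14 low. If the floaters pass, run a smaller experiment tomorrow with a viability dye and a 4 °C binding control, since dead cells pick up material nonspecifically. Otherwise, I'd wait for the new donor.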